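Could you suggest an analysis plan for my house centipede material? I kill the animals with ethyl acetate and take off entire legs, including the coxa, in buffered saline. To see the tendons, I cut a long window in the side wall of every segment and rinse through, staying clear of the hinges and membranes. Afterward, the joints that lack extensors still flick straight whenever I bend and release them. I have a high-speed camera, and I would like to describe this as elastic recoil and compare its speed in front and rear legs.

Your interpretation is reasonable, and you can proceed with a standard recoil comparison. Whole legs are misleading when a narrow coxa keeps hemolymph inside, because flexion then builds pressure that imitates a spring. Your windows open every segment to the bath. Whatever the shape of the coxa, these legs cannot hold pressure, so their quick return supports elasticity.

1. Choose one front and one rear leg position, and use the corresponding joint in each. Take both legs from every animal so that the comparison is paired.

2. Keep the saline temperature and the time since death similar. Alternate which leg you test first, so that tissue deterioration does not favor either position.

3. Secure the segment just proximal to the joint, align the movement with the image plane, and note the resting angle.

4. Flex each joint through the same angle, hold it for the same brief interval, and release it without a push. Give this step the most care, because unequal bends can produce a difference between otherwise similar joints. Film several releases per leg.

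5. Track the angle and measure the time to a fixed endpoint, such as 90 percent recovery of the imposed bend. Note any incomplete returns separately.

6. Average the releases for each leg, subtract the front value from the rear value within each animal, and report the mean difference with its confidence interval.

7. If you also want to identify the elastic structure, finish by severing the ventral membrane with the dorsal hinge left intact. A joint that then stops extending probably relied on that membrane.

You can describe the movement as elastic recoil in opened legs. Report leg dimensions too, because longer rear legs meet more drag, and a slower return need not mean a weaker spring. Comparing stiffness would require torque measurements, and intact animals may still get additional help from hemolymph pressure.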